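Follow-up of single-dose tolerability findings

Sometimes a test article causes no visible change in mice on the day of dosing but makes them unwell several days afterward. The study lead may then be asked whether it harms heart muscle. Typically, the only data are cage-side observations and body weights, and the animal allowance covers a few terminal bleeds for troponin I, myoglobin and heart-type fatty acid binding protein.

1. Identify how long the mice appear well, and search there first. Markers reflect recent leakage, so they can peak before signs and normalize in sick animals whose hearts remain injured.
2. Collect at roughly 24 and 48 hours, plus 6–8 hours if affordable. Experience is mixed: troponin may be gone after 36 hours or plainly elevated at 48. Advance the 24-hour bleed if it approaches the onset of signs.
3. Adjust for mechanism. Rapid injury warrants one to three hours, whereas cumulative toxicity warrants later sampling.
4. Match vehicle controls for time and technique, preferably avoiding cardiac puncture, because collection can raise readings.
5. Judge chiefly by troponin, since its companion markers are not specific to the heart.
6. Preserve myocardium in glutaraldehyde for electron microscopy. Ordinary histology and echocardiography may appear normal, so they neither replace a missed bleed nor override raised troponin.
7. Confine negative conclusions to the times tested. These defaults derive from one protein agent and may not transfer, so confirm them with your own 2–72-hour series.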